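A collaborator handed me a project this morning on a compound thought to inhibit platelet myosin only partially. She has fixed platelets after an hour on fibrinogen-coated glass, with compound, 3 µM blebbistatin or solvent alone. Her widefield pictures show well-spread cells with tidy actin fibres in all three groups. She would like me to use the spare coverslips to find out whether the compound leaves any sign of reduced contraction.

I must measure packing inside adhesions and bundles, since mild inhibition loosens it while sparing shape and adhesion length. I will cluster vinculin STORM localisations with DBSCAN, looking for larger clusters with fewer localisations per area. With STED, I will measure background-subtracted integrated phalloidin intensity across bundles divided by their width, plus median myosin IIA cluster intensity, expecting both to decline. Each donor's samples need identical staining and imaging. These indirect readouts have limited support, so I will check that the blebbistatin group shifts and confirm force on microposts.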